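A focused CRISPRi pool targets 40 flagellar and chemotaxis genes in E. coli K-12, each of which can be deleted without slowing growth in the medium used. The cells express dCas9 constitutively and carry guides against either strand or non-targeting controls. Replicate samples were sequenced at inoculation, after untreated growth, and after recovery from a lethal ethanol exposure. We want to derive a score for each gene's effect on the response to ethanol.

A guide's abundance reflects both how strongly it represses and how much the cell depends on its target. Pairing with the coding strand gives strong repression, and pairing with the template strand gives weak repression. For very dosage-sensitive targets, such as ribosomal genes, the strong guides vanish during ordinary growth. The weak guides must then be scored separately as partial loss-of-function alleles, and they may reveal protection.

Here, even complete loss of any target leaves growth intact. The strong guides should therefore persist, and the conventional score based on them is the right one.

To derive it, let a guide begin at frequency f. If its carriers multiply by a factor g while the whole pool multiplies by G, its untreated frequency is U = fg/G. Baseline fitness is thus log2(U/f) = log2(g/G), which should lie near the control value for these targets.

Now let a fraction s of its carriers survive ethanol. With comparable growth in the two arms, its stressed frequency is T = Us/S, where S is the surviving fraction of the pool. It follows that r = log2(T/U) = log2(s) − log2(S). Starting abundance has canceled. Subtracting the mean r of the non-targeting guides also removes S, leaving log survival relative to controls.

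Ratios become noisy at low counts, so set an untreated count threshold where replicates begin to disagree. For each gene, average r over the coding-strand guides that pass, requiring at least two. Leave out the template-strand guides, which should be nearly neutral for these genes and would dilute the mean.

Scaling by control variation gives Z = (gene mean − control mean)/control standard deviation. Compare each gene's guides with the controls by a Mann-Whitney test and correct across the 40 genes. Positive scores suggest protection and negative scores suggest sensitization. Since frequencies are relative, confirm the leading hits with absolute colony counts.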